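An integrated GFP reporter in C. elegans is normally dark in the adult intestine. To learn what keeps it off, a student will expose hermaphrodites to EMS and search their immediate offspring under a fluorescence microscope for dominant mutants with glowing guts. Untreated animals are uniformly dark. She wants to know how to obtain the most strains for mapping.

A quick tally of glowing offspring from treated young adults would overstate the number of recoverable strains, possibly severalfold.

Consider how a glowing animal arises. EMS damages a base, but the permanent sequence change may come several divisions later. Damage in a nearly finished gamete can thus become a mutation in the embryo's gut lineage while missing its germline. Damage in a young larva has many germline divisions in which to resolve, so the offspring inherits the change in every cell. Because resolution is delayed, sibling clusters also stay small.

She should therefore hatch bleached eggs without food, feed them, and mutagenize at L2, about 16–24 hours later at 20°C. She should split the parents among many plates, search whole broods, and single several positives per plate, crediting each plate with one line at most.

The transmitting fraction equals candidates with glowing F2 divided by fertile candidates. A low value calls for earlier exposure. Support for L2 over L1 or L3 is thin, so any comparison should use independent heritable lines per parent.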